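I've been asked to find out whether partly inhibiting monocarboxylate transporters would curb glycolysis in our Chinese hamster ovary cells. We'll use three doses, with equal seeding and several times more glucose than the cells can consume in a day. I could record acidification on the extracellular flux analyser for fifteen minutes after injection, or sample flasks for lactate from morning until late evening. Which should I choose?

Running out of sugar is the obvious objection to the longer experiment, but our glucose excess covers that. What bothers me is using what leaves a compartment to judge what is made inside it. The two agree only once the contents have stopped changing. When escape gets harder, the contents rise, and the steeper gradient may eventually restore the old outflow.

The analyser would probably catch these cells while lactate is still accumulating. I could report a strong suppression of glycolysis that has vanished a few hours later. Pancreatic cancer lines can compensate almost fully, but output can stay low in breast cancer and osteosarcoma lines. With evidence that mixed, recovery in hamster cells is only a suspicion to test.

So I'll take the flasks, buffer them strongly, record medium pH and sample for about 16 hours, comparing slopes after any lag. A lower slope still won't identify the cause, since a tenth of a unit off intracellular pH can cost pancreatic cells a fifth of their flux.

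At each dose I'll therefore measure intracellular pH with calibrated cSNARF1. I'll get permeability from the initial pH rise when a five-minute load of 30 mM lactate is withdrawn, keeping drug present and allowing for buffering capacity and driving force. Then I'll plot sustained flux against permeability. If the cells acidify, I'll build a drug-free curve of flux against intracellular pH by varying medium pH, and see whether it explains the loss before crediting export.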